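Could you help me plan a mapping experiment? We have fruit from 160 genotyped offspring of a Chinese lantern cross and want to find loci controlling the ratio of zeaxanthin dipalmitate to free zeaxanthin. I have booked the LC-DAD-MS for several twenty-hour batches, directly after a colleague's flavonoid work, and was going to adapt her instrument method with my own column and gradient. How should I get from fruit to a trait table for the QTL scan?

First check her autosampler temperature, and set yours to 20 °C. At 10 °C, the diester can lose around a tenth of its signal each hour, probably through crystallization, while free zeaxanthin holds steady. Your ratio would then partly measure queue position, which could bury a real locus. Randomizing only turns that bias into noise, and amber vials cannot keep a compound dissolved.

1. Extract about 80 mg of fresh tissue per mL of 2:1 ethanol:hexane, with 0.1–0.2% butylated hydroxytoluene to control oxidation. Partition with water and hexane, then re-extract with hexane.
2. Dry under nitrogen and keep the residues at −20 °C.
3. Just before each batch, dissolve them in one volume of methyl tert-butyl ether (MTBE), add two volumes of ethanol, and filter. Begin with 0.9 mL per 50 mg of tissue. You need the warm tray even with this solvent.
4. Before running the population, inject your strongest extract hourly for twenty hours, beginning when you load it. Regress each compound's area on time and calculate percent drift per hour as 100 × slope / intercept.
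5. If only the diester falls, inspect its absorbance at 450 nm. A parallel fall argues against ionization drift. Bring the vial to room temperature, mix, and reinject. Recovery points to precipitation, so warm the tray, dilute, or add as much MTBE as peak shape permits.
6. With drift removed, use replicates to set separate limits for trend and scatter. Do not assume 5% precision, because MS areas for these pigments may scatter by around a fifth. Absorbance may be steadier.
7. Where the diester dominates, also inject a tenfold dilution to avoid detector saturation.

Then calculate the ratios from dilution-corrected amounts and run the scan. Stability much beyond a day is not established, so extend the check if your batches grow.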